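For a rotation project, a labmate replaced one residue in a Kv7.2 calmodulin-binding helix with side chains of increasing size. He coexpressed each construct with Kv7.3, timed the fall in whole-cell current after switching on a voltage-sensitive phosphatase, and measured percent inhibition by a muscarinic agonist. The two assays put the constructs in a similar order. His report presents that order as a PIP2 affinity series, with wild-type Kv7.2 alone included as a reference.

Rebuild the series around resting current density and how far PIP5K restores it. The present order could be upside down, since mutants that demand more PIP2 can nevertheless hold out against both phosphatase and agonist. Sluggish lipid exchange could distort both measurements, so their agreement settles little.

He should record each construct at saturating voltage with and without this PIP2-raising kinase, using equal channel DNA throughout. Dividing mean pA/pF with kinase by mean pA/pF without gives a fold gain, and larger gains suggest weaker apparent affinity. The reference must be wild-type Kv7.2/Kv7.3 at the same subunit ratio, because Kv7.2 alone already roughly triples. Constructs that a bootstrap cannot separate should share a rank.

An increased requirement is credible when a low starting current is completely rescued and surface expression is intact. Anything less needs separate listing. His decay measurements belong in a kinetics section, as half-times alongside those for recovery.

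Only a couple of substitutions underpin this warning, and gating changes also affect rescue. He should check the extremes of his series with diC8-PIP2 curves in inside-out patches.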